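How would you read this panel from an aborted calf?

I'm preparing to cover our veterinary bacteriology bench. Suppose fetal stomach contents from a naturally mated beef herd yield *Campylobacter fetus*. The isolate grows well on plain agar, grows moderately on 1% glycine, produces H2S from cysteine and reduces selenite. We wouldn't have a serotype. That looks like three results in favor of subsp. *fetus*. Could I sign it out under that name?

Colonies appear on a glycine plate whenever a strain tolerates that concentration under your conditions. Subspecies *fetus* grows at 1%, but *venerealis*, including biovar intermedius, can do so as well. There isn't much evidence on this tolerance, and its prevalence is unsettled. Your other two reactions are nearly always positive in both *fetus* and intermedius, so the whole panel also fits a notifiable infection.

Intermedius is in fact the type most often mistaken for *fetus*. Tolerance may be why, though medium, inoculum or plate reading could also be responsible.

For a bovine abortion, the step that matters most is genetic confirmation. Test for ISCfe1, which indicates *venerealis*. Within that subspecies, *tcyB* is present in intermedius and absent from classical strains. Either marker occasionally misleads, so use genome phylogeny if results conflict.

If your own bench is limited to biochemistry, do this while arranging referral.

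1. Obtain several genotyped strains of each subspecies, making sure intermedius is well represented.
2. Plate them in duplicate on your own medium at 0, 1.0, 1.1, 1.2 and 1.5% glycine, with a standardized inoculum. Treat the calf isolate identically.
3. Have someone read coded plates, checking for good growth without glycine and noting each strain's upper limit.
4. Try requiring growth above 1.1% for *fetus*. This is workable, but it hasn't been shown to beat the usual rule and can err in either direction.
5. Let the controls decide. If *venerealis* grows at 1% but stops below *fetus*, put the cutoff in that gap. If only *fetus* grows at 1%, keep 1%. If the ranges overlap or duplicates disagree, call the subspecies undetermined.

Even a clean separation can mislead, because a small panel may lack tolerant strains. Sign it out as "*C. fetus*, subspecies awaiting genetic confirmation" and send it off.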